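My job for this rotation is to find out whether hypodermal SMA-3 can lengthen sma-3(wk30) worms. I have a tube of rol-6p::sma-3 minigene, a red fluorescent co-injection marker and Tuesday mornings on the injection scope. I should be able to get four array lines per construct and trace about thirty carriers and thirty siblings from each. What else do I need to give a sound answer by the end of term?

Above all, I need to get pCS223, the elt-3p::gfp::sma-3 plasmid, and inject it first. My rol-6 minigene can leave these mutants small even though it boosts rescue in the company of pharyngeal constructs, so a negative from that tube wouldn't answer the question.

I'll use 20 ng/μL and include native-promoter sma-3 as my ceiling. Plates will stay at 20°C, with tracing at 96 and 120 hours after egg laying, because the mutants lag. With elt-3, I'm looking for carriers roughly a fifth longer than their siblings.

Other labs don't all get the same answer, so I'll move one cassette behind all three promoters and hold dose and marker constant. That tells me what works here. It won't tell me whether molt timing or weak expression explains a failure.

If the native version fails, I'll sort out the cassette or array. If rol-6 rescues across healthy lines, I'll keep it. If it doesn't, extra DNA won't help, so I'll inject it with myo-2p::sma-3 and marg-1p::sma-3 and compare against those two alone.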